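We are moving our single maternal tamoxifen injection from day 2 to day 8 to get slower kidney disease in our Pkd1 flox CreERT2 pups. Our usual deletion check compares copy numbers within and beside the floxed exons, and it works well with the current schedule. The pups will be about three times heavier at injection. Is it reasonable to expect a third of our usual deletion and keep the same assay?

Plan for 1% deletion or less. With tamoxifen delivered through milk, measured kidney deletion can drop tenfold or more over that week, well beyond any weight correction. Exact late values are uncertain, so pilot Pkd1 itself on each induction day.

Your copy ratio will lose 1% in its noise, and it can undercount because excised circles still register as intact DNA. Confirm both ages with a calibrated droplet assay for the recombined junction. Load about 100 ng per well, merge wells until you have at least 100 positives, and include uninduced controls.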